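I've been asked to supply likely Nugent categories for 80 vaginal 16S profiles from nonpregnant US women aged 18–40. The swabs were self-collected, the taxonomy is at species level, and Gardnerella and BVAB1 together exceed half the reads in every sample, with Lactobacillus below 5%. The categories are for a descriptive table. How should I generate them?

I'd be inferring a microscope reading from sequence proportions, and that can fail when a scale has no proper place for the dominant organisms. With so little Lactobacillus, I think of Enterococcus- and Staphylococcus-dominated communities, which add up to 4–6 but, for untested reasons, usually score 0–3.

That failure, though, belongs to samples where Lactobacillus, Gardnerella and BVAB1 are all scarce. I have none. Every profile is rich in organisms whose shapes the score explicitly counts.

I'll use the ordinary translation: Gardnerella as small Gram-variable rods, BVAB1 as curved rods, and points for missing lactobacilli. I'll total these, expect mostly 7–10, and label the column as predicted.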